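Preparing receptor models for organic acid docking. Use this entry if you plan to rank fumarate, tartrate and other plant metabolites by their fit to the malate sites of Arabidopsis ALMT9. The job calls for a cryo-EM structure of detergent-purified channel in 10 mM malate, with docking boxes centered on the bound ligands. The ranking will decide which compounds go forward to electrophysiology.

1. **Do not use the shared detergent stock containing cholesteryl hemisuccinate (CHS).** This step matters most. CHS settles into ALMT9's fenestrations, the lateral windows of the pore, and places succinate in malate sites. Preparations containing it show the same lipid-plugged classes whether malate is supplied or not.

2. **Examine any inherited map before reusing it.** Look for succinate density at R143 and R200, and at W120, Y208 and R226. Malate can be visible elsewhere while CHS holds these positions, so boxes centered on visible malate could miss them.

3. **Extract fresh protein in 2% dodecyl maltoside, then exchange into 0.005% lauryl maltose neopentyl glycol.** Include 10 mM malate in the last buffer. Unplugged classes can be recovered this way with no bilayer or voltage.

4. **Prepare a malate-free portion too, and process it to the same depth.** Without this control, you cannot tell whether any pocket shape depends on the ligand.

5. **Expand by symmetry and classify several times without alignment.** Thorough sorting and improved resolution may be part of why unplugged classes emerge, so the buffer change is no excuse for a shortcut.

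6. **Select on pore and fenestration contents.** Nearly identical backbones can surround either a plug or an unplugged pore. Upward of two thirds of particles will retain the plug and have no entry malate, making the overall average a poor receptor.

7. **Identify the narrow and wide unplugged classes.** The wide one contains three malates, which give you positions for the boxes. Record it as unplugged, since calling it conducting would overstate things: simulations need voltage and further arginine motion for anions to pass.

8. **Dock into the wide class.** Remove its modeled malates, confirm that your settings reproduce their positions, and then rank the metabolites.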